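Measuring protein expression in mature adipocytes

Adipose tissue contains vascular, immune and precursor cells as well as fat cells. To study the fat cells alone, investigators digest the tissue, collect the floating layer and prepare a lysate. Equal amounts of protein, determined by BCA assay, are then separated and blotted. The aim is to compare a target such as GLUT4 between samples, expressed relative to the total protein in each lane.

A hurried measurement can understate expression and even report the wrong band. Both errors come from the bovine serum albumin (BSA) in conventional isolation buffers. Residual BSA is measured along with the scant cellular protein, so that true load = nominal load × (1 − albumin fraction). If half the protein is albumin, a 10 µg lane holds just 5 µg from cells. Albumin can also attract antibodies at 60–65 kDa, close to GLUT4 at roughly 54 kDa. Repeated washing reduces these effects but cannot be trusted to abolish them.

For cells destined for immediate lysis, therefore, both digestion and washing should be performed without BSA. Yield appears to be preserved, but support is limited. Confirm it on a divided specimen, isolated with and without albumin, and immunoblot both portions for BSA. Culture and functional assays require separate validation.

Where albumin must be used, wash thoroughly and normalize to a validated cellular protein, for which actin is the leading candidate. This improves the denominator but leaves any spurious band in place.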